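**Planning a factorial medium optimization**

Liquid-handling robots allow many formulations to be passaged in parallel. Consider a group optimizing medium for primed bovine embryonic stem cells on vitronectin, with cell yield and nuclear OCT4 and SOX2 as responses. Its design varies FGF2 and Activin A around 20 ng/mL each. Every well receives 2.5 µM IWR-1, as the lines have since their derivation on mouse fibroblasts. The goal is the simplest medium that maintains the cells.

A design cannot eliminate an ingredient that it holds constant. IWR-1 is required on fibroblasts, apparently to counter their WNT, but that requirement should be reopened in a new environment. With vitronectin and both growth factors, the markers can persist through at least four passages in its absence.

Program an additional two-by-two block with IWR-1 at 0 or 2.5 µM and the WNT activator CHIR99021 at 0 or 3 µM. Hold each growth factor at 20 ng/mL, use at least two adapted lines, and read the responses after four to five passages. Include IWR-1 withdrawal on feeders as a positive control for marker loss.

Examine the four combinations individually, because an averaged IWR-1 effect hides the interaction. Removing the inhibitor should matter only when CHIR99021 is present. That pattern indicates an intact pathway with little basal stimulation, although it does not prove that feeders supply WNT.

Not all laboratories see this, so confirm it for each line and keep IWR-1 wherever withdrawal alone reduces the markers. Before adopting the simpler formula, verify karyotype, differentiation capacity and stability over extended culture.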